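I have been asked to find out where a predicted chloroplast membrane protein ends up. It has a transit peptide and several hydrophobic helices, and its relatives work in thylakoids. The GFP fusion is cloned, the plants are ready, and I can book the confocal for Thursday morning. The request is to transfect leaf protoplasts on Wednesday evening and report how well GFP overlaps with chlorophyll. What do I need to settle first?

I need to choose the overnight lighting. In the customary darkness, import continues but thylakoid delivery can stall, so I could wrongly call this protein stromal. I'll split the transfected cells in W5 between growth light and darkness for 12 hours at 22 °C. Incubation should match the plants' day for healthier cells, so I need donors grown on a reversed cycle. If light brings GFP onto chlorophyll while a soluble stromal marker stays distinct, I'll assign it to thylakoids. The evidence comes from one overexpressed protein, so my dark plate will test whether mine behaves similarly.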